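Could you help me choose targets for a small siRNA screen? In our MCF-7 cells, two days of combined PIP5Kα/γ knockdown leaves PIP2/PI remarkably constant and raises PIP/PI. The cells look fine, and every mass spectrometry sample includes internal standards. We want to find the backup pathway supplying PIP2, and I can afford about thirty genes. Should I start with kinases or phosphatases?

Hold the order until you know there is a backup to find. Depleting both isoforms can shrink the PI pool in healthy cells, concealing a PIP2 loss and lifting PIP/PI without any extra PIP. Standards correct only for recovery. Nobody knows how general this effect is, so test your line.

1. Reopen the runs and calculate PI relative to its standard alone. Compare identically seeded cultures within experiments, with counts or protein as a guide to input. Trust your ratios only if the confidence interval excludes a consequential shift.

2. Failing that, express PIP2 against its standard and independent input. Expect poorer precision. Detecting a fractional loss d at 80% power takes around 16 × (CV/d)² replicates per group, with CV the coefficient of variation in controls. An unresolved result is undetermined and cannot justify a screen.

3. If PI moved or remains uncertain, run a 30-minute pan-PIP5K inhibitor series reaching micromolar doses while staying soluble. Recheck PI and confirm with another compound.

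4. Pursue compensation only if PIP2 abundance holds up, starting with a blot of the remaining PIP5K isoforms.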